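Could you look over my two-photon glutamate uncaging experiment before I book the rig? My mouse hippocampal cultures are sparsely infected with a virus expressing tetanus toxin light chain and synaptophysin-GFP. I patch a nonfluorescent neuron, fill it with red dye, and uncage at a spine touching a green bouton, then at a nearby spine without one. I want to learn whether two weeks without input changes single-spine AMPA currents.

Change your control spines first. A bouton can contain enough toxin to lose VAMP2 while showing no GFP, so both spines could be deprived, shrinking their difference. Stricter thresholds cannot prevent this.

Infect sister cultures on one day, equally sparsely, with toxin or reporter-only virus. In both, patch GFP-free cells and uncage only at spines contacting green boutons. Compare coverslips, blocking by preparation.

Hidden silencing has limited documentation, so stain spare coverslips for intact VAMP2. Compare network activity too, since separate cultures alone cannot establish a synapse-specific effect.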